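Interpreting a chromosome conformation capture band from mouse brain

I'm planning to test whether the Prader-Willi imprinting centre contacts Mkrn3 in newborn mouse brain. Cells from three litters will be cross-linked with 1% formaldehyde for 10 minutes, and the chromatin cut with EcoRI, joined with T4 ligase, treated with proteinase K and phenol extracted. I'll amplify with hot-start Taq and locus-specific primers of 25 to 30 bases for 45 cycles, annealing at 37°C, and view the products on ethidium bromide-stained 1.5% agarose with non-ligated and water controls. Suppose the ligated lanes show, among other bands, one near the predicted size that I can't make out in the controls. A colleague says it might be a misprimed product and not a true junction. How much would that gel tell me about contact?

I'll set the real template beside its competitors. Roughly 100 ng of mouse DNA holds 35,000 copies of each locus. For sites a couple of megabases apart, a particular junction might form in one copy per thousand to ten thousand, giving me only a few to a few dozen templates.

Primers of 25 to 30 bases typically melt at around 60 to 70°C, so I'd be annealing about 25 to 30 degrees too low. At 37°C, a match of ten or so bases at the 3′ end can prime, and each such sequence occurs thousands of times in the genome. Only some sites will pair up productively, but their templates are present in every genome copy, and their products carry perfect primer sites thereafter. Hot-start Taq prevents extension during setup, but does nothing about this in each cycle. Mispriming could easily swamp the junction, and my other bands suggest that it is happening.

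Do the controls rescue it? Water contains no genomic template. The non-ligated sample should share many false products, so the band's absence there counts for a little. But ligation creates countless new templates, and competition between products makes the patterns vary. Among several bands, one near the expected size on agarose is an easy coincidence.

Then there is saturation. Ten templates become visible after roughly 32 efficient doublings, so at 45 cycles even a rare random ligation could look as bright as a frequent contact.

This gel would tell me almost nothing about contact, and my colleague's explanation is quite likely. I'd optimise annealing around 60 to 65°C on a digested and religated control template, then sequence the product to confirm both loci joined at the EcoRI site. To claim preferential contact, I'd then need quantitative PCR, corrected for primer efficiency, showing that junction above neighbouring fragments at similar distances and above a non-cross-linked, ligated control.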